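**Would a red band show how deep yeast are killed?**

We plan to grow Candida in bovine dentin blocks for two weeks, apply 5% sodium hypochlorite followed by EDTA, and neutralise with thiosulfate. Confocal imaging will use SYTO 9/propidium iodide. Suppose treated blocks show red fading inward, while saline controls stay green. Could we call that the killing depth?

**Best answer**

You would be measuring a porous solid along with the cells inside it. Large surfaces offer so many weak contacts that they can collect molecules meant for something else. Radiochemists meet this when most of a few micrograms of labelled peptide stays on an ordinary glass vial, leaving the emptied container radioactive.

Your container is dentin, and any red dye it keeps could be scored as dead yeast, exaggerating the killing depth. Saline controls cannot exclude this, because their dentin has escaped the chemical damage.

Hypochlorite, particularly with EDTA, can make root dentin stain red without any microbes, in just such a fading band. The eroded matrix probably traps dye, and thiosulfate doesn't restore it. The evidence is thin, so treat this as a suspicion for bovine blocks.

Keep hypochlorite out of block preparation. Give uninfected blocks the complete treatment, and image matching depths at identical settings. Count only cell-shaped signal, using criteria that find almost no killing in those blanks. If cells and matrix are inseparable, report red/total as confounded and use culture.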